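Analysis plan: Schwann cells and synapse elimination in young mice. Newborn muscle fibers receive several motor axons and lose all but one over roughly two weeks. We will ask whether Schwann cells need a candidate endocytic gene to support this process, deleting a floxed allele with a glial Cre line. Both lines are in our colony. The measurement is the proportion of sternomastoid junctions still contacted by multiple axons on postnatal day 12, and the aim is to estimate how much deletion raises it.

The primary analysis requires mice that carry Cre without the floxed allele. Comparing knockouts only with Cre-negative littermates would combine the effect of deletion with any effect of Cre, its insertion or nearby variants. Such effects can be large. In fly pupae, the glial driver repo-GAL4 alone can prevent half or more of junctions from dismantling on time, while effector-only controls appear almost normal. That evidence is limited and does not predict a value for mice, so we will measure our line directly.

1. We will breed knockout, Cre-only and floxed-only animals for the first cohort, matching genetic background and Cre copy number. If cages are limited, other cell types will be postponed and the Cre-only group retained.
2. We will assess a second Schwann cell Cre line on its own early, so that a replacement is available.
3. All groups will share housing conditions and be collected at the same age.
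4. A scorer unaware of genotype will count a junction as retained when at least two axons reach it. Endplate maturation will be scored separately, because its background may differ.
5. The effect will be the knockout proportion minus the larger of the two control proportions. We will show all three and calculate a 95% interval that accounts for junctions within mice and mice within litters.
6. If Cre-only retention is well above floxed-only retention, we will backcross or change lines. A high baseline caps the measurable increase regardless of sample size. If the controls agree closely, the ordinary littermate comparison stands.
7. We will seek the same effect with an independent line that adds little retention itself, and compare body weight and developmental milestones to check for general delay.

Any remaining excess will be reported as added retention following deletion. We will not interpret it as the fraction of elimination that Schwann cells carry out, or as proof that they engulf axons.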